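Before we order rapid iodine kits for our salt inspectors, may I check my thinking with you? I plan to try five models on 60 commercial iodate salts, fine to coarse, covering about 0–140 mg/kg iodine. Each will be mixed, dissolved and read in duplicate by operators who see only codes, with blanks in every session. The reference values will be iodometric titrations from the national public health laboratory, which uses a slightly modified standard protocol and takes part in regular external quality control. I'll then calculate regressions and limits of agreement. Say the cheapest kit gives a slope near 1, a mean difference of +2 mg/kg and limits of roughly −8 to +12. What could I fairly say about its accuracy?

My first question is how far I can trust the titration, since any bias in it would enter all five comparisons. At 30 mg/kg, a 10 g portion needs about 2.8 mL of 0.005 M thiosulfate, so one drop is worth roughly 0.5 mg/kg. A 2% error in titrant strength adds about 0.6 mg/kg. To rival the kit's scatter of ±10, the laboratory would have to be wrong by about a third at that level, which regular external quality control should readily expose. A residual bias of 1–2 mg/kg could explain the small offset, but it would not change my overall judgement.

Could anything run out at the top of the range? At 140 mg/kg, that portion holds about 11 µmol of iodate and consumes about 55 µmol of iodide, against the millimoles normally added. A kit could exhaust its reagent or saturate its optics sooner, but substantial flattening would pull down the slope and produce large negative differences. Your figures don't suggest that, and mixing and dissolving largely deal with grain size.

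Your limits imply a standard deviation of differences near 5 mg/kg. With 60 salts, I get a 95% uncertainty of roughly ±1.3 on the mean difference and ±2.3 on each limit, so the agreement is reasonably well defined.

I think you could fairly say that the kit agrees well with reference titration for commercial iodate salts over about 0–140 mg/kg. It reads about 2 mg/kg higher on average, shows little proportional bias, and gives about 95% of results between 8 below and 12 above the reference. State whether those limits describe single readings or duplicate means. That accuracy supports buying it for screening, with titration to confirm results within about 10 mg/kg of a legal limit.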